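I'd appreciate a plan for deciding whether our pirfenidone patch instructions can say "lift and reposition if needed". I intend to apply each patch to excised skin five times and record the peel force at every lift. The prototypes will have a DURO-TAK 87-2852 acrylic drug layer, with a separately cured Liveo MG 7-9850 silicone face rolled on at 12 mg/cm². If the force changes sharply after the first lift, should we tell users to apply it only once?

You couldn't draw that conclusion about the adhesive from these prototypes. In pirfenidone patches, MG 7-9850 rolled onto DURO-TAK 87-2852 after curing is left behind on peeling. Your first reading would reflect the patch splitting, and later readings would involve exposed acrylic.

Make prototypes that keep their silicone. Dry the drug layer for 1 hour at 80 °C. Once it is cool, coat it with liquid silicone, mixed 1:1 and degassed, within 30 minutes of mixing. Cure the layers together at 80 °C for 20 minutes. Choose 15–20 mg/cm², which gives more margin than 12, since this process fails at 10 and below. Verify the weight with coated and bare discs, and confirm that sample strips leave a glove clean.

Then run your five lifts, inspecting the skin each time. Express each peel force as a percentage of the first, and set the acceptable loss beforehand. A secure bond between layers doesn't guarantee lasting tack, so base the repositioning instruction on the forces from these rebuilt patches.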